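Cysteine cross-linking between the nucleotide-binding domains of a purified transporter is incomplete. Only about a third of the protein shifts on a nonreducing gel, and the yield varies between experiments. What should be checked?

Check first that the cysteines are reduced and the reductant is gone when the reaction starts, since either problem gives low, variable yields. Treat with 5 mM DTT for 30 minutes, desalt thoroughly into degassed buffer and cross-link immediately. Weak labelling with a fluorescent maleimide at this stage indicates oxidised or inaccessible thiols.

Next, check that the domains are closing. For a pair designed for the closed dimer, preincubate with 5 mM Mg-ATP, using vanadate trapping or a catalytic E-to-Q mutant, and compare with apo protein.

Then check the chemistry. Try fresh copper phenanthroline at 0.1 to 0.5 mM, at pH 7.5 without EDTA, and sample over 1 to 30 minutes at a fixed temperature. Quench with 10 mM EDTA and 20 mM N-ethylmaleimide before adding SDS to prevent disulfide scrambling. Keep reduced samples several lanes away, because reductant diffuses.

The time course is the most useful diagnostic. A yield that keeps rising needs more time or oxidant. An early plateau despite free thiols and trapping suggests inactive protein or poor geometry, so check the size exclusion profile and ATPase activity. If both are good, try a short bifunctional MTS or maleimide linker, or move the cysteines.

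Include cysteine-free and DTT-reversal controls to confirm the band's identity. With bifunctional linkers, titrate from near equimolar, since an excess caps each cysteine separately.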